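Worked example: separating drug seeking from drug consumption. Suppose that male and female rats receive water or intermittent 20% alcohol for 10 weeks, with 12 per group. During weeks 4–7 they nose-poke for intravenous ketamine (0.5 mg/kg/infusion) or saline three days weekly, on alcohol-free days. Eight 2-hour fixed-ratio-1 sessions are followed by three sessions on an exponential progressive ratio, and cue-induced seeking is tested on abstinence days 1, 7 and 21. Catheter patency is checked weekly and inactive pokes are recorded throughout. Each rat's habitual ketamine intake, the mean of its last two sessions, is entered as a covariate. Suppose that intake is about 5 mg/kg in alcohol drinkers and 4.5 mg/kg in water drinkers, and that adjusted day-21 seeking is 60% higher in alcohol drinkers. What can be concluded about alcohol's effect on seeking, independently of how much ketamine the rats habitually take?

On fixed ratio 1, every poke earns an infusion, so intake reflects how much drug a rat chooses to take. On an exponential progressive ratio, each infusion costs more than the last, and intake stops when the rat gives up. That schedule measures willingness to work and compresses infusion counts into a narrow range.

Could switching schedules distort the comparison? Three progressive-ratio sessions are unlikely to erase learned responding, and both drinking groups undergo them. What matters is their position. They come last, so the two sessions used to define habitual intake are both progressive-ratio sessions.

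The intakes of 5 and 4.5 mg/kg correspond to just ten and nine infusions. On a commonly used progression, those final infusions would cost roughly 32 and 25 pokes. Rats with very different intakes when ketamine is cheap can stop within one step of each other. Alcohol drinkers could, for example, have taken twice as much during fixed-ratio training and still produced these figures.

The result therefore shows that alcohol drinkers seek 60% more on day 21 after adjustment for progressive-ratio performance. It does not establish that the effect is independent of habitual consumption. Greater earlier ketamine intake, with its additional drug and cue pairings, could explain some or all of the difference. Adjusting for motivation could also remove part of the very effect under study.

The remedy needs no new animals. Recalculate habitual intake from fixed-ratio sessions seven and eight, confirming that responding was stable, and use cumulative intake as a second check. Treat breakpoint as a separate outcome. Then refit day-21 seeking with sex included, checking that the groups overlap in intake. If the alcohol effect persists, it supports greater seeking at comparable consumption. If it shrinks substantially, alcohol may be acting largely by increasing how much ketamine the rats take.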